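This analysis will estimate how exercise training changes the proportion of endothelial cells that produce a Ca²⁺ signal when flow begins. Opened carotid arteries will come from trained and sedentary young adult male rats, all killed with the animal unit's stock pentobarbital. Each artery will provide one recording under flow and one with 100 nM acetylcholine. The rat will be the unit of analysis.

Most analysts would retain the acetylcholine-responsive arteries and compare groups. However, some pentobarbital formulations, including Pentoject, can nearly eliminate flow responses despite washing, while acetylcholine still works. Both groups could therefore look healthy and equally insensitive.

We will amend the protocol to use CO₂. If pentobarbital is unavoidable, we will first compare our exact product with CO₂ in a few untrained rats, accepting it only if nearly all cells respond to agonist-free flow at 2–2.5 dyn/cm². Because evidence on brands is limited, even Euthatal, which appears to spare the response, must pass.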